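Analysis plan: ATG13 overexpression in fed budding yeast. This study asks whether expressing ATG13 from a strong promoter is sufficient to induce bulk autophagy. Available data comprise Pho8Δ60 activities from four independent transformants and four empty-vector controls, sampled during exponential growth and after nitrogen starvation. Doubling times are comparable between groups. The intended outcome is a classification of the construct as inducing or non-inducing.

Classification will rest on cultures arrested with 200 mM hydroxyurea, comparing changes in protein-normalized activity from zero to four and eight hours. Induction requires a rise with the construct, stable vector controls, and retained Sch9 Thr737 phosphorylation, indicating active TORC1. Rising controls will be treated as drug confounding.

Negatives from dividing cultures will be reported as inconclusive, because growth dilutes activated reporter toward background. Neither comparable doubling times nor successful starvation excludes this. Since the approach rests on one allele, we will check positives for autophagic bodies in untreated pep4Δ derivatives.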